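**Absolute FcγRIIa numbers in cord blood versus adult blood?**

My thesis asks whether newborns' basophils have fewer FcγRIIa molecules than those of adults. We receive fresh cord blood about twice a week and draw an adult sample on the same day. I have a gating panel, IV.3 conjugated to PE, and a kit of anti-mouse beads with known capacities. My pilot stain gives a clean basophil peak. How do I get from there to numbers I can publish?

**Best answer:** IV.3 prefers FcγRIIa, but at the saturating doses needed for counting it also labels FcγRIIb. You therefore measure about IIa + f × IIb, with f being the fraction of IIb labeled. Resting basophils have very roughly 8,000 IIa sites and 95,000 IIb sites, although those figures rest on limited data. Even an f of 0.1 would double your answer, and an age difference in IIb could look like one in IIa. Using less antibody just undercounts, while ordinary Fc block and background subtraction leave the error in place.

The fix is to occupy FcγRIIb first, in every cord and adult measurement tube.

1. Titrate IV.3 on cells and beads separately, since a dose that saturates beads may not saturate cells.
2. Hold freshly washed cells on ice in buffer with azide so that the blockers do not change receptor numbers.
3. Add a validated Fc block, for example Human TruStain FcX. Compare staining with and without yours, because some products and serum can compete with detection.
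4. Add unlabeled anti-FcγRIIb clone 2B6 to 10 µg/mL and wait about 15 minutes. Get the aglycosylated N297Q version, whose Fc has little affinity for Fcγ receptors.
5. Do not wash. Add saturating IV.3-PE with your gating panel, allow about 20 minutes, and wash in cold buffer.
6. Stain beads at that same IV.3 concentration on each day, and regress log capacity on log fluorescence.
7. Convert both the sample and its fluorescence-minus-one control, then subtract the control.

Results from different groups conflict, so run a companion tube without 2B6 to see what happens in your hands. Blocking should take B cells almost to baseline without shifting monocytes. If B cells remain positive, use more 2B6. The drop in basophil signal estimates the error you avoided.

Publish the values as antibody-binding sites per cell, because bivalent binding can understate receptors by up to twofold.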